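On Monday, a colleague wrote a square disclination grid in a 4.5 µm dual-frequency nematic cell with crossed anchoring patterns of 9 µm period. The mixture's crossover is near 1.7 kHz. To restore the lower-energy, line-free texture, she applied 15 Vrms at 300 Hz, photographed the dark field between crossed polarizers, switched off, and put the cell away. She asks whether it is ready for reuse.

Most people would try low-frequency drive first, as she did, but standing the director upright can leave enough structure for the grid to partly return at zero field. Her photograph therefore cannot establish erasure. She should sweep from 5 kHz to 1 kHz at 8 Vrms over tens of seconds, so that strong director fluctuations near the crossover break up the lines. She should then hold at 300 Hz until the cell is mostly vertical and line-free, switch off, and check the relaxed cell for grid patches, also without polarizers.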